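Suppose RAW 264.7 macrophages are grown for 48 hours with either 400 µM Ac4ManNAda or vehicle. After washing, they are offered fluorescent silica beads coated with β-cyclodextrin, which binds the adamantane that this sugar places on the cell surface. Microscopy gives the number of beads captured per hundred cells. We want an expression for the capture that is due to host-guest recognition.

Vehicle cells capture beads at a baseline level, B. Labeling adds recognition, R, but also activation, A. Even without cyclodextrin, this treatment raises CD11b and brings CD86 and F-actin to roughly lipopolysaccharide-induced levels, although it induces no nitric oxide.

Assuming these contributions add, and the coating alone does not alter capture:

- Vehicle cells with either coated or plain beads give B.
- Labeled cells with plain beads give B + A.
- Labeled cells with coated beads give B + A + R.

Subtracting vehicle from labeled cells on coated beads therefore yields A + R, overstating recognition. Instead, split one labeled batch between bead types:

R = capture(labeled, coated) − capture(labeled, plain)

A = capture(labeled, plain) − capture(vehicle, plain)

Preblocking coated beads with amantadine should remove much of R, though reversible binding may leave some.

To trace A, measure the markers without cyclodextrin after amantadine or adamantanecarboxylic acid (up to 800 µM), ManNAc (2 mM, because uptake is poor) and Ac4ManNAc (400 µM). Responses to the free tags but not the sugars implicate adamantane. The Ac4ManNAc outcome is unestablished and endotoxin has not been excluded, so check both.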